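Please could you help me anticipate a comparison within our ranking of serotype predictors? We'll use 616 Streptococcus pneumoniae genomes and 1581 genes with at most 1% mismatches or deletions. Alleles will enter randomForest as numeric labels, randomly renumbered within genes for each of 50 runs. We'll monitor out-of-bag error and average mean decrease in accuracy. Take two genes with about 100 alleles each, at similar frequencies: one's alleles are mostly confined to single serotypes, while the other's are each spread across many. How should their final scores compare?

The main thing to consider is that randomForest will treat your arbitrary labels as ordered numbers, so each split groups alleles that merely happen to be numbered close together. That makes about 100 alleles inefficient to use, but does not erase their information. Genomes sharing an allele still share a value, and successive splits can isolate small sets of alleles. With roughly six genomes per allele on average, most out-of-bag genomes will have their allele represented in training. Renumbering preserves each allele's association with serotype, while averaging 50 runs smooths out lucky orderings.

Having many alleles gives a gene more chances to be chosen for a split, but your two genes are matched on that, and chance splits earn little out-of-bag permutation importance. Correlated genes among the 1581 will also share credit, which could shrink the informative gene's score considerably, but is unlikely to reverse such a strong contrast.

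The gene whose alleles are mostly confined to single serotypes should therefore have the clearly higher average mean decrease in accuracy, even if its absolute score is small. The other should score low, near zero if its alleles are essentially independent of serotype. The higher score indicates predictive value, which can come from shared lineage as well as a role in capsule production.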